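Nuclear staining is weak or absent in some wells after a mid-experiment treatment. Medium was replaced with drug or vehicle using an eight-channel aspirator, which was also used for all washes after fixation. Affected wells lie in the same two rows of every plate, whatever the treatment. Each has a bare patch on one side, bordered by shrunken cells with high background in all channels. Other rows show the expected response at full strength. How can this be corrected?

Start by realigning or replacing the aspirator head. Each channel serves one row, so two tips are probably sitting too low or pulling too hard. They strip a patch of cells and leave the surrounding area to dry, which explains the shrinkage and nonspecific background.

1. Check tip height first. With the vacuum off, lower the head toward a flat surface and look for two tips that touch early or are bent. Reseat or replace them, then fit a spacer that holds all eight about 1 to 2 mm above the well bottom, against the wall.

2. Check for uneven suction. Fill a spare plate with 100 µL of colored water per well and aspirate as usual. If those rows empty faster or end up drier, clean the manifold, check its seals and reduce the vacuum to the lowest setting that works.

3. Limit the time wells stand empty, since the most thoroughly drained rows dry first. Leave about 20 to 30 µL in a 96-well plate, aspirate only a few columns at a time, and refill immediately down the wall. Add an extra wash and allow for the residual volume when making up drug and antibodies.

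To confirm the cause, process a spare plate of cells rotated 180 degrees. Damage that moves to the mirror-image rows follows the equipment. Look in brightfield before and after the medium change, after fixation and after washing to find the step responsible. If the aspirator passes its checks, test the matching channels of your dispensing pipette for short delivery or tip contact.

Should the damage persist, wash with a handheld multichannel and, where fresh medium is unnecessary, add the drug as a concentrate without aspirating.

The treatment and stain are working, so the other rows remain usable if enough controls survive. Exclude both affected rows across all plates, including wells that look normal, and repeat any conditions that were confined to them.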